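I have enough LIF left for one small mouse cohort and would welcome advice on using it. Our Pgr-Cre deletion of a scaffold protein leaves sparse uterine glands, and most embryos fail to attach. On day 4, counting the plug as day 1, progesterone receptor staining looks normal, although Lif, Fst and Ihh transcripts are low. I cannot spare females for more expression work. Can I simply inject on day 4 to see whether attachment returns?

I would use it on day 5. Low Fst and Ihh suggest slow progesterone priming despite normal receptor staining. LIF needs a primed uterus, so a day 4 dose could fail even if your mice can respond a day later.

Inject 50 µg intraperitoneally at 09:00 on day 5. Give blue dye and collect on day 6, confirming sites with COX2. Collect vehicle-treated mutants alongside them, since some may implant unaided. This timing rests on one mutant line, so if it fails, check whether those transcripts ever recover before ruling out rescue.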